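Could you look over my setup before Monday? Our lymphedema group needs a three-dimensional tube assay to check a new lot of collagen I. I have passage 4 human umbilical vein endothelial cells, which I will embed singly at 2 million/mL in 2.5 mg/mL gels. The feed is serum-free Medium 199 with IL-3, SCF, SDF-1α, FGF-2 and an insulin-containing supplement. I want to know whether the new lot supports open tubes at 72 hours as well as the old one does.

Your medium is suitable as written. It falls short with human dermal lymphatic endothelial cells, which mostly make cords that appear to come apart. Those cells are given forskolin, IBMX, SB239063 and tubacin from the first feed to obtain open tubes. Umbilical vein cells are blood endothelium, which your five factors already support, so go ahead without the drugs.

1. Split one cell harvest between the two collagen lots, matching concentration and pH, and cast replicate gels.
2. Let them polymerize for 30 minutes.
3. Feed with your supplemented Medium 199, using FGF-2 at 50 ng/mL and IL-3, SCF and SDF-1α at 40 ng/mL each.
4. Renew the medium at 48 hours, and fix at 72 hours.
5. Stain for CD31, check for lumens in confocal cross-sections, and measure tube area at positions chosen beforehand.

Use the old lot as your reference, and repeat with a fresh harvest. If only the new lot consistently gives poor networks, it is reasonable to blame the collagen.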